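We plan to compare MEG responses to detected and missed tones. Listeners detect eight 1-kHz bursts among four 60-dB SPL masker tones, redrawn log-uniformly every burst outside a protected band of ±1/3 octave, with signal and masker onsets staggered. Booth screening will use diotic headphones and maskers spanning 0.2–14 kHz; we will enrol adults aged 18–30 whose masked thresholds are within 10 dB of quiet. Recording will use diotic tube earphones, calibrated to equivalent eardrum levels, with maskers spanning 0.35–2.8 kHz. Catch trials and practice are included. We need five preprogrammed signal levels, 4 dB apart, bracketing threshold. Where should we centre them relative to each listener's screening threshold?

Centring on the screening threshold would be convenient, but it assumes that our two sessions pose the same listening problem. The change of earphones should not upset that much, since eardrum levels are matched, presentation stays diotic, and tubes transmit this recording band well. Staggered onsets help segregation in both rooms, and practice should bring only a modest improvement in people already performing close to quiet.

The masker range deserves more thought. We keep four tones at 60 dB SPL, so total power is unchanged, but their spacing is not. After subtracting the protected band, screening spreads them over about 5.5 octaves and recording over about 2.3. The chance that a burst contains at least one masker within a third of an octave of the band's edges rises from roughly 40 to 75 percent. Many screening tones fall several octaves above the signal, where they are easy to ignore, whereas every recording tone lies within about an octave and a half.

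Could the protected band make this irrelevant? It limits energetic masking, although tones just below it can still spread excitation upward onto a faint signal. It does much less to prevent confusion between the repeating target and unpredictable neighbours. With more near neighbours, the 1-kHz stream should be harder to pick out, and informational masking of that kind can amount to tens of decibels.

Our enrolment rule does not guarantee immunity either. It selects people who cope with the sparse masker, and their thresholds are compressed against the quiet floor, hiding differences that the denser one may expose. With levels extending only 8 dB either side of centre, we risk collecting almost nothing but misses.

We will provisionally centre the levels 15 dB above each screening threshold. We are fairly sure of the direction but much less sure of the amount, so before programming each listener's levels we will run a short adaptive track with the recording masker and earphones, and move the centre to that result.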